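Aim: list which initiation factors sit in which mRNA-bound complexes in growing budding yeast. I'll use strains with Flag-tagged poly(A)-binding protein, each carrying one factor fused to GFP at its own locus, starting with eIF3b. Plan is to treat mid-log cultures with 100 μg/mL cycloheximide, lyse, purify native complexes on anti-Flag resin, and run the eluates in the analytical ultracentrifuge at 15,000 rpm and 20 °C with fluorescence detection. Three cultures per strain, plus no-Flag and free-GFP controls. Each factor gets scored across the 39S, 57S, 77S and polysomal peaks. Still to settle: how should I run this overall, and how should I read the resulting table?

The table records complexes that survive preparation, so their lifetimes matter. At 15,000 rpm, a 77S particle moves roughly 0.4 cm per hour, which is readily followed. However, purification and sedimentation together take hours, while initiation intermediates normally turn over in seconds.

Cycloheximide holds elongating ribosomes on mRNA but does not lock initiation factors in place. Lysis and washing lower free factors from roughly micromolar to nanomolar or less, largely preventing rebinding. Even a generous ten-minute bound half-life leaves under 0.1% after two hours. Retaining half would require hours of stability, which is unlikely for eIF3 on these complexes, especially at 20 °C. RNA-anchored eIF4G and its partner eIF4E should survive better. Neither control detects this selective loss.

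The native protocol will therefore probably show little or no eIF3b in the peaks, with similar false absences for eIF2, eIF1 and eIF5. Cultures should be rapidly chilled and cross-linked before lysis, starting near 1% formaldehyde followed by glycine quenching, with native samples alongside. Titrate fixation, follow GFP through input, washes and eluate, and reassign peaks using ribosomal markers. Signal above controls indicates association, fixation-dependent signal suggests labile association, and a native blank means only "not retained". Factors sharing a peak need not share a particle.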